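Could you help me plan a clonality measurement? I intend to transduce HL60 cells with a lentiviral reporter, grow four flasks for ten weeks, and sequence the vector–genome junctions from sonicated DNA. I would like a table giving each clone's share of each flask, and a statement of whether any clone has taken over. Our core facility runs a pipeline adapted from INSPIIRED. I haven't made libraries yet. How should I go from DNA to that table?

Plan for two errors that make a dominated HL60 culture look more diverse than it is. The pipeline's 95% BLAT identity cutoff can almost erase an occasional real site, even the largest. Separately, shear-length counts can put a three-quarters clone at about half, despite maximum-likelihood correction.

1. Save enough DNA for both your core's libraries and libraries designed for IS-Seq. The latter should carry linker unique molecular identifiers (UMIs), made of two random 6 nt blocks around an exactly matched anchor.
2. Mix a single-copy clone into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng. These controls show which count is closest to the truth, though they cannot vouch for other sites.
3. Refilter the same BLAT alignments at 95%, 80% and no cutoff, and inspect any site whose abundance jumps. Treat this as a diagnostic, since dropping the cutoff adds noise and run time and only partly restores a lost site in mixtures.
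4. Compare with IS-Seq even if nothing jumps, because the adapted pipeline can largely miss a site at every setting. Copy the whole package: its libraries, BWA alignment with the mapping-quality threshold at 0, an exact match of the first three genomic bases, the optional 60 bp minimum match, and merging within 7 bp.
5. Divide each site's count by the total over all sites, separately for shear lengths, reads and UMIs. A shear-length fraction far below the read fraction suggests saturation or PCR bias.
6. For large clones, use UMIs, or failing that raw reads, which uneven PCR can bias. Both come much closer at 50–75%, but can be about ten percentage points low. At 1–10%, shear lengths usually do better than UMIs. For clones in between, add a matching mixture.

If the leading sites hold steady across cutoffs, pipelines and counts, report the default table. Otherwise, report IS-Seq results with the large clones counted by UMIs.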